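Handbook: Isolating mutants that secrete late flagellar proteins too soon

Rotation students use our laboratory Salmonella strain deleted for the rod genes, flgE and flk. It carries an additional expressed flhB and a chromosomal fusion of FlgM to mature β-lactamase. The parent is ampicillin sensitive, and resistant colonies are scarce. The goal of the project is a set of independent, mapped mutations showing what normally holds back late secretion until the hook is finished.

1. Spread about a billion cells from each of at least ten cultures on bile-salt agar with 15 µg/mL ampicillin, calibrated against the parent. Masking recessive flhB mutants leaves only rare events.
2. Replica-plate to remove background. Save both large and small colonies to avoid favoring one class.
3. Make a fliP deletion derivative of every isolate and retest it. This step matters most, because resistance alone does not establish flagellar export. Be prepared to lose about half, although that estimate rests on few isolates.
4. Where resistance survives, examine secY and look for flgA signal-peptide fusions. The prl alleles of secY export an unaltered reporter through Sec, so flagellar sequencing misses them.
5. Where resistance disappears, sequence the original isolate's fliQ, then fliP and fliR. Partial pore defects allow switching without a rod or hook, probably by slowing FliK.
6. Remove fliK and restore flk in separate derivatives. Either should stop late export in pore mutants, whereas mutants missing FlhB's cleaved domain need no FliK.
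7. Cover any recurring recessive allele with its wild-type gene and repeat, so that rarer classes emerge.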